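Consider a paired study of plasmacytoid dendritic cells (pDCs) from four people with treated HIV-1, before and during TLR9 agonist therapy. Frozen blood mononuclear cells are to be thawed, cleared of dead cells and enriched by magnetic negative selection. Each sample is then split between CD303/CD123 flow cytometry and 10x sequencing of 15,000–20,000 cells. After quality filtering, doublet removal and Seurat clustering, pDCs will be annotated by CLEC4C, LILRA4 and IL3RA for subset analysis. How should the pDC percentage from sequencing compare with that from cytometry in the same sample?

Let's follow a pDC from the vial. It may die on thawing, be removed with the dead cells or be lost on the magnet. Those losses can be large, but they all happen before we split the sample, so both methods inherit the same mixture.

Down the cytometry arm, we count it if it is a live singlet bearing CD303 and CD123. Activation can lower CD303, so during therapy we could leave some pDCs outside a tight gate. To open a large gap, many would have to become effectively negative. Dimming is more likely in circulating cells, and we can follow that with their bright CD123.

Down the sequencing arm, our cell must be captured, pass filtering and be annotated. Capture is incomplete, but that changes the percentage only if it is selective. pDCs are ordinary-sized mononuclear cells with adequate RNA, so we expect little bias. At this loading, roughly a tenth or more of cell-containing droplets may be doublets, but removing them should shift proportions only modestly. Cluster-level annotation also rescues cells in which one marker drops out.

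Could leftover NK or T cells join our pDCs? Their CD3, NKG7 and GNLY programmes differ sharply from the pDC programme, so they should cluster separately and enter only the denominator, as they do in cytometry. A few surviving doublets could create a small apparent cytotoxic subset, but would barely move the total. We should also remember that pDCs normally express GZMB.

We therefore expect the two percentages to agree closely and track each other across samples, plausibly within several percentage points, both before and during therapy. We should compare pDCs among live singlets with pDCs among all retained barcodes. Both figures describe the enriched preparation, rather than pDC frequency in blood.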